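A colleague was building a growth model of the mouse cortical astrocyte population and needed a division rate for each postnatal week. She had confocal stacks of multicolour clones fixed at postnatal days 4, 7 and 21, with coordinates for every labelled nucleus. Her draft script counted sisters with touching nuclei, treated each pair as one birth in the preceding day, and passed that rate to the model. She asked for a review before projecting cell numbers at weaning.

The division rates need replacing before the model is run. Touching sisters, or doublets, account for roughly a fifth of labelled astrocytes at all three ages, although division has almost ended by day 21. As the cortex matures, fewer pairs form, but sisters also move apart less, and many apparently stay together. Her script would count these old pairs as new births every day, so the model would keep growing long after real clones level off, at around the end of the first week.

She should give littermates the same EdU pulse at each age and calculate, per mouse, EdU-positive labelled astrocytes / all labelled astrocytes scored. Converting that fraction into a daily rate requires stated assumptions about labelling time and S-phase length. If only spare sections are available, Ki67 will show how the cycling fraction falls. She can then check the projection against her own clone sizes.

The doublet counts belong in the description of clone geometry. Their persistence is inferred from fixed tissue, so she should not assign them a lifetime to rescue the calculation.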